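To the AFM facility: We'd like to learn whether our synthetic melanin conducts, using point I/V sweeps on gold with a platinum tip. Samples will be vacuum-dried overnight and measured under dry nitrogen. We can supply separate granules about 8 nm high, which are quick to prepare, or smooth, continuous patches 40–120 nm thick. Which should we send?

Reply: Melanin's sensitivity to humidity is the usual concern, but your dry conditions take care of that variable. What separates your options is how near the probe comes to the opposite electrode. Across a very short gap, current can appear whether or not the material in it conducts. Your granules would hold the tip only 8 nm from the gold, so even insulating melanin might pass for a conductor.

Send the patches. In particle measurements, unexplained leakage can imitate conduction up to roughly 20 nm, well past tunnelling range, even after drying. Labs' results are mixed, and some find a far lower limit, so for melanin this is a suspicion to check.

Please include vaterite and gold reference particles spanning your sample heights, on the same substrate. With matching tips and settings, we'll plot the slope near zero bias against tip height above the substrate. Credit the melanin only with points above the height where vaterite drops into the noise while gold stays high.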